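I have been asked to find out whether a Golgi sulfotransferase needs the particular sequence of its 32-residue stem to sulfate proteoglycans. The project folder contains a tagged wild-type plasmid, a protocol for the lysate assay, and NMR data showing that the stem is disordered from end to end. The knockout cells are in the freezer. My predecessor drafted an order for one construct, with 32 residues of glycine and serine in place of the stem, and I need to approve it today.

A hasty result would mistake a difference in expression for a difference in activity, so I need to plan the blots as carefully as the construct.

Is the construct itself a fair test? I would doubt it if the stem were helical. A helix covers about 1.5 Å per residue and an extended chain about 3.5 Å, so a flexible replacement of equal count can fail by being too long. I would then order several lengths, including one about half as long, and judge by the best. But the NMR data show no helix here. I am exchanging one flexible chain for another with the same maximum reach, so matching the count is a reasonable control for length. I will approve the order and proceed as follows.

1. I will express the replacement, wild type and empty vector side by side in the knockout cells, using independent transfections.
2. I will measure proteoglycan sulfation in the cells and transferase activity in the lysates.
3. I will divide lysate activity by enzyme abundance. Cleaved forms likely to contain the whole catalytic domain belong in that denominator, because leaving them out can inflate the answer.
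4. I will stain for Golgi and endoplasmic reticulum markers to see whether the replacement reaches the right compartment.

If it performs like wild type, I can report that the native sequence is unnecessary for activity under these conditions. If it performs poorly, I will follow up on what the native residues supply, such as charge, modification sites or a trafficking signal, with the staining as my first clue.

Neither outcome tells me about stability or assembly. Those would need a cycloheximide chase and co-immunoprecipitation of differently tagged copies. For the question I was given, the single 32-residue replacement is the right first order.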